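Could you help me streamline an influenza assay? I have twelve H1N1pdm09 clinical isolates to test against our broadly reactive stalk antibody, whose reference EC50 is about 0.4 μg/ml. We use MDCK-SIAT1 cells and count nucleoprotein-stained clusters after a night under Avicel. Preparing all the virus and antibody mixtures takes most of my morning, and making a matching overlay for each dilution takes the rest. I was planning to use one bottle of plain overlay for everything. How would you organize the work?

Keep making the matching overlays, and try dropping the premixing instead. A stalk antibody can owe most of its potency in this assay to stopping infected cells from seeding clusters. Plain overlay loses that effect and could cost you an order of magnitude in apparent potency.

Adsorb virus alone to confluent cells for one hour at 37°C, at 30 to 60 foci per well of a 24-well plate. Swap the inoculum for 0.5% Avicel containing antibody in eight threefold steps, from a final 20 down to about 0.009 μg/ml. Stain 16 to 20 hours later, scoring only clusters that meet a preset five-cell minimum. Fit percent inhibition, 100 × (1 − treated/untreated), against log dose.

This shortcut has not been widely validated. First run it in triplicate beside your current procedure and your plain-overlay idea, taking the latter up to 40 μg/ml. Divide the EC50s by the one from your current procedure, and switch if the overlay-only ratio is one within replicate variation. Include timing and cluster size when you report.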